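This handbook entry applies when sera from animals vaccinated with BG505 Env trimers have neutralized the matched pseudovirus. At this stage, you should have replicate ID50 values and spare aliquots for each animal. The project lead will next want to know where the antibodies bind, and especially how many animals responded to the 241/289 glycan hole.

1. Titrate against parent and separate 241, 289 and 465 knock-ins. The 289 mutant alone misleads because it also blocks C3/V4 antibodies.
2. Add 357–360 and 396 mutants to detect C3-region responses, and glycan 339/392 deletions to subdivide them.
3. Flag titers below half the parent's, since smaller shifts may be noise.
4. Read combinations, because epitopes share sensitivities. Loss at 241 sparing C3/V4 mutants suggests the hole, once fusion-peptide binding is excluded. C3-region loss with 241 tolerated suggests C3/V4 if dependent on 339/392, or tentatively C3/465 if 465 escapes and 289 does not.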